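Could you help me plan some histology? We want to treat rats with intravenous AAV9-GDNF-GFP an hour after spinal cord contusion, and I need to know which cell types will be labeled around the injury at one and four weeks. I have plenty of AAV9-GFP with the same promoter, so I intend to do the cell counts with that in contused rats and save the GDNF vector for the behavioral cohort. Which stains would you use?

A cell enters your count only if the vector reaches it and it makes enough GFP to see, and the resulting counts can depend on cargo. In mice given intravenous PHP.eB just after stroke, roughly half the cells labeled by plain GFP are endothelial at one week. With NeuroD1-GFP under the same promoter, about 1% are. My own hunch is that the cargo helps trapped vector through the vessel wall, though dimmer GFP would also fit. Your rats, capsid and cargo may show no such gap, but you are also dosing injured tissue through the blood, which is reason to check.

Give each vector to about three contused rats per harvest, at the treatment dose, intravenously, one hour after injury. Add uninjured reporter rats to see what the contusion contributes. At one and four weeks, stain matched lesion regions for GFP, CD31, NeuN and GDNF, and compare the endothelial and neuronal fractions of green cells.

Spend some GDNF vector on this now, and take your cell-type map from the rats that receive it.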